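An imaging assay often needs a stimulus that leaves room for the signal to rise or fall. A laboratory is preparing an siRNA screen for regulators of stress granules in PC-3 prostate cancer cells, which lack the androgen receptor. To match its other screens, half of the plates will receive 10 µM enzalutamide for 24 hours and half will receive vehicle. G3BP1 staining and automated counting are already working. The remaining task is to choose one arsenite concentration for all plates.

Most workers would titrate arsenite in vehicle-treated cells and take the half-maximal dose, and here that is the right choice. It overshoots when the aim is to detect the androgen receptor's contribution in receptor-positive cells under an antagonist. In those cells, enzalutamide lowers the assembly threshold, and the comparison belongs near 20 µM arsenite, where vehicle-treated cells show nothing. PC-3 cells have no receptor for the drug to act on, so this shift is not expected.

Expose control-siRNA cells to a twofold dilution series from 1 mM down to about 30 µM for 60 minutes, and include unstressed wells. Plot the percentage of granule-positive cells against log concentration, fit a sigmoid curve, and select the concentration that gives a response midway between background and plateau.

Use that dose throughout, holding cell density and exposure time constant. Put unstressed wells and 500 µM wells on every plate to define the assay's range. Compare each siRNA with the control wells on its own plate, and confirm hits with independent siRNAs.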